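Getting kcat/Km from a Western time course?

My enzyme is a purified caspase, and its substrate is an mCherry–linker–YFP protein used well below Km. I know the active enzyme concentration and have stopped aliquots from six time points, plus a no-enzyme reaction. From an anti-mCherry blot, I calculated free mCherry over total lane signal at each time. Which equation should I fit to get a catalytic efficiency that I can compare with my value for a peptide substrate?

Calibrate the blot before fitting anything. Free mCherry can be badly under-detected relative to its precursor, so your cleaved fractions, and the efficiency derived from them, could be severalfold too low. That could make the protein look like a worse substrate than the peptide when it is not.

Digest one aliquot completely and load it alongside an equal amount of the no-enzyme reaction on the time-course membrane. With P as product signal and U as precursor signal, calculate k = P(complete digest)/U(no enzyme). Convert each time point using f = P/(P + kU). Don't borrow a factor, because little is known about how it varies between setups.

Cross-check by probing the aliquots with anti-GFP for the YFP fragment. Your two fragments are similar in size and could be lost alike, so also follow FRET loss in solution, scaled between intact and fully digested substrate.

Once the estimates agree, fit f = 1 − exp(−k_obs × t). Dividing k_obs by the active enzyme concentration gives kcat/Km, provided the enzyme stays active throughout.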